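A hasty reader would take a cluster of confident variant calls in maize for real diversity. Yet reads from sequence missing in the reference can settle on similar repeats, with excellent mapping scores, and their differences become false variants. In any large dataset, observations filed at a valid but wrong address can overwhelm true discoveries.

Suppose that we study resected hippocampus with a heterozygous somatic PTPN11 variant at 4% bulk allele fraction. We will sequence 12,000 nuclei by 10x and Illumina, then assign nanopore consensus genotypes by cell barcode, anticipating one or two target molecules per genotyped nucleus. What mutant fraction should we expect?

A barcode, like a mapping position, gives an address without proving origin. Biology predicts about 4–6%, allowing for missed alleles, but the output could be higher and implicate unaffected cell types. In cortical dysplasia, this method can overcall severalfold, possibly through chimeras and tag errors. In hippocampus that remains a suspicion, and the check concerns molecules instead of the reference genome.

1. Alongside barcode-only calls, build a strict set requiring each barcode and molecular identifier pair in the Illumina PTPN11 reads.
2. Compare both with 4–6%. A severalfold excess suggests artifacts.
3. Establish carrier types from strict calls, and use barcode-only calls just for expression within them.
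4. Check DNA before deleting strictly called mutant microglia, whose status is contested even in cortex.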